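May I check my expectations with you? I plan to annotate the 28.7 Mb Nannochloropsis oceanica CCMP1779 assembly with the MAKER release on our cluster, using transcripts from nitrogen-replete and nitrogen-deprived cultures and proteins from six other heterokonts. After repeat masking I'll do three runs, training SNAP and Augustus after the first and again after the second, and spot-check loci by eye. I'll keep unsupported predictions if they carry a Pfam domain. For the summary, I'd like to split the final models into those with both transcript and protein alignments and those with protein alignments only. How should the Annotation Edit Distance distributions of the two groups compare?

Annotation Edit Distance measures how well a model overlaps its aligned evidence, from 0 for perfect agreement to 1 for no support. Your own transcripts should trace exons closely, whereas proteins from other heterokonts often cover only conserved stretches. Could an older MAKER release or reference set matter? It might shift the scores somewhat, but both groups share that setup, so I wouldn't expect their order to change. Pfam-only models fall outside both groups.

So models with both kinds of evidence should concentrate at lower AED, indicating closer agreement, while protein-only models should sit higher, with a broader, overlapping distribution. On a cumulative plot, the group with both should rise earlier.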